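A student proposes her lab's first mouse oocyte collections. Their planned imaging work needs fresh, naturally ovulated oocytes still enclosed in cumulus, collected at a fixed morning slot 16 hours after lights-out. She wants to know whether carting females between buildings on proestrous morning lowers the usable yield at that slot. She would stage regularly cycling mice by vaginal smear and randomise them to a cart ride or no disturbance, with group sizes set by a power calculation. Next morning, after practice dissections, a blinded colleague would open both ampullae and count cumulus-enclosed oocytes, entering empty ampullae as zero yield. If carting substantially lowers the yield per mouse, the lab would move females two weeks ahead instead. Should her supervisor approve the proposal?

My first question is what an empty ampulla would mean. From general reproductive physiology, stress on proestrous morning can delay or block the LH surge, so a carted mouse might ovulate hours or even a day late. A zero could then mean postponed ovulation, and one collection time couldn't distinguish that from failure. But does she need to distinguish them? The imaging requires fresh oocytes at a fixed slot, and anything arriving later is unavailable. Zero is the correct entry, and excluding those mice would hide the very loss she wants to measure.

Could the slot itself be wrong, so that both groups yield nothing? Mice normally ovulate in the latter part of the dark period, and the cumulus masses stay in the ampullae for many hours afterwards. Sixteen hours after lights-out should fall within that window. If carting somehow hastened cumulus loss, that too would be a real reduction in usable yield.

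Then I wonder about the smears, which involve handling and sometimes misidentify the stage. Both groups get them before randomisation, though, and routine collections would need staging too, so they belong in the baseline. Inexperience could produce false zeros through torn oviducts, but practice dissections come first, and the blinded colleague has no way to favour either group. A mixture of zeros and full clutches will make the counts variable, which is a matter for the power calculation she has already included.

Finally, would the result support the proposed action? She isn't directly testing a move two weeks ahead. Still, that is an ordinary acclimatisation period spanning about three cycles, and settled, undisturbed females are a reasonable stand-in for mice moved early. A third group would use more animals with little chance of changing a cheap, reversible decision.

None of these objections holds up against her actual purpose, and I'm fairly confident the comparison will tell the lab what it needs. Her supervisor should approve it as written.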